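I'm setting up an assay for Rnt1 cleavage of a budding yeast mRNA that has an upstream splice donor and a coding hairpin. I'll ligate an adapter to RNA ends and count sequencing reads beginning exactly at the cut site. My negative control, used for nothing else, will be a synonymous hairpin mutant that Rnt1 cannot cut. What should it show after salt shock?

Recoding downstream of a donor gives me brief pause, because letters that cancel one processing signal can introduce another. Such mutants can gain a splice acceptor, probably lose RNA to spliceosome-mediated decay, and so understate the benefit of blocking cleavage.

That error matters when you infer something from how much RNA survives or how well the cells grow. You ask this strain only to lack the product of one cut. It may well be spliced, but a transcript that Rnt1 cannot cut yields no Rnt1 product, whether it persists or is destroyed some other way.

Expect only background reads at that position, against a distinct peak wherever the wild-type hairpin is being cleaved. Use the mutant as it stands, process both strains together, and take its count as your background.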